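A microscopist naturally assumes that a flash of blue light affects only the light-sensitive switch she has put into her cells. But light near 440 nm can also dim the cyan glow of her luciferase sensor. Its colour ratio jumps, and she sees apparent signalling even in cells without the switch.

A pharmacologist assumes that gut organoids stained brightly with calcein are poor at pumping out dye. Yet microbial colonisation can brighten them while the tissue makes more pump, possibly by boosting the enzymes that activate the dye. Both researchers are trusting a gauge that their own experiment may have disturbed.

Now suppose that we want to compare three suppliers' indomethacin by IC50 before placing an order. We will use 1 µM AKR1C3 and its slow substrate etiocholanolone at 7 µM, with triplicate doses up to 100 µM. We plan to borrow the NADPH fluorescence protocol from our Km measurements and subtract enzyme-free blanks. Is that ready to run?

Ask whether our treatment can touch our gauge, because if so, we will record both effects as one. Indomethacin is our flash or our microbes, and NADPH is our sensor. The drug dims it. What you couldn't guess from those examples is that the blanks can fall faster than these feeble reactions. Activities come out negative or far above 100%, and we might reject a perfectly good supplier.

So the plan needs changing, however good the Km. Could we recalibrate at every dose? Multiply a negative rate by a positive factor, and it is still negative. Instead, verify linear product formation, and stop the reactions at about 1000 seconds with 200 µL cold acetonitrile. Add methyltestosterone as internal standard, extract and derivatise, and build each supplier's curve from the diol measured by GC-MS.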